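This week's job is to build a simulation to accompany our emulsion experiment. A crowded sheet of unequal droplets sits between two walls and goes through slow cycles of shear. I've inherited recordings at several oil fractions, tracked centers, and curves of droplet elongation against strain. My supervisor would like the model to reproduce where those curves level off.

The plateau depends on when edges flip, so I can't leave that setting at its default. The textbook cutoff is ℓ = α√((1−φ)/ρ), where φ is packing fraction, ρ is number density and α ≈ 2.0 represents junctions just touching. Yet slow cycling doesn't keep every contact slow. One can disappear abruptly while its flat stretch is as long as a junction is wide, whether or not the droplets adhere. With 2.0, I should expect my plateau to sit too high.

I want two independent estimates. From the recordings, I'll collect junction center distances at the start of many collapses, checking their sensitivity to frame interval and shear rate. From quasistatic vertex runs with our size spread and amplitude, I'll find the α that matches yield elongation across packings. That requires φ measured at the equator for each recording, and droplets that relax faster than we shear.

My sweep will bracket 4.4, a model-dependent value with just one emulsion system behind it. Runs become untrustworthy past ℓ√ρ ≈ 0.3, so at that α, anything below φ ≈ 0.995 gets image analysis only.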